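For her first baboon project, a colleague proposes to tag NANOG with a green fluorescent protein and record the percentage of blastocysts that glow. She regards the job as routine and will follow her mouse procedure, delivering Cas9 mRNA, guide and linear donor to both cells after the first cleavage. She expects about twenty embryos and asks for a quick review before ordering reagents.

The timing needs changing. Waiting for cleavage helps in mice, but at CDX2 in cynomolgus monkeys it sharply lowers the share of knock-in embryos, and waiting for four cells lowers it further. That ranking is untested in baboons, where the monkey pattern is the sensible starting assumption. Her mix also lacks CasRx knockdown of POLQ, which lifts cynomolgus positive rates by some 25 percentage points. She should add CasRx mRNA and four guides matching baboon POLQ to her order, and inject everything into zygotes once two pronuclei appear.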